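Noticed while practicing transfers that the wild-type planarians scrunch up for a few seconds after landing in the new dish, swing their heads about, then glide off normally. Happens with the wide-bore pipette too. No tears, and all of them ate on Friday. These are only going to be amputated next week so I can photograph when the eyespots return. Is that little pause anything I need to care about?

No, that's a normal reaction to being moved. Planarians contract when disturbed, swing their heads to sample the new surroundings, and set off again. Yours are intact, eating and gliding, so carry on with the wide-bore pipette.

For next week:

1. Leave them unfed for about seven days before cutting, since an empty gut gives cleaner wounds and photographs.
2. Cut between the head and pharynx with a clean blade. Damp filter paper over a cold pack keeps them still.
3. Keep the pieces in the dark at about 20°C, one per well, changing the water the next day and then every two or three days.
4. Photograph daily at the same magnification, starting with an uncut reference. Eyespots usually appear around days three to five as tiny dark specks in the pale new tissue, and are easiest to see lit from above.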